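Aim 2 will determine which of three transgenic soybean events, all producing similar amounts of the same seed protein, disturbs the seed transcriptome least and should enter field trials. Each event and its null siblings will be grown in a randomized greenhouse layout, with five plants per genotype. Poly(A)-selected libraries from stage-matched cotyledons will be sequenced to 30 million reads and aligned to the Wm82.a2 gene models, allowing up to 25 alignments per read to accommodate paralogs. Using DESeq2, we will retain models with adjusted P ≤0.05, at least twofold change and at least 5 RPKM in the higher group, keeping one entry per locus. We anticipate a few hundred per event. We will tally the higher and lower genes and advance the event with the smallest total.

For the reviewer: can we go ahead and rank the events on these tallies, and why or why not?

Ranking by tally assumes that each counted gene represents a separate change in the seed. Much of the design supports that. Null siblings account for background inherited from transformation, randomization and stage matching limit environmental and developmental differences, and similar protein levels mean that no event wins merely by making less product.

The difficulty lies in what reaches the sequencer. Cotyledon RNA is mostly ribosomal, with plastid and mitochondrial transcripts alongside the nuclear messages. Poly(A) selection leaves some of these behind, in amounts that vary between preparations. Plant nuclear genomes contain ribosomal repeats and inserted organelle fragments, some of which become annotated as genes. When reads are aligned only to gene models, with up to 25 placements each, the leftover RNA can be credited to many such loci. A single difference in carryover could then appear as dozens of genes moving together. Real changes in a family of close paralogs could be multiplied in the same way.

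The filters would not reliably prevent this. Abundant contaminants can easily exceed 5 RPKM and vary twofold. Keeping one entry per locus merges splice forms but leaves copies at different loci untouched. Five replicates should let DESeq2 absorb much of the random variation, but if carryover differs between groups through chance or preparation batch, the whole block may pass at once. With only a few hundred genes expected per event, that could change the winner.

Transgene reads might also land on native genes that share sequence with the construct. I would expect this to affect only a few loci, and to do so similarly across events, so it is unlikely to decide the order.

I would therefore not approve ranking on the tallies as specified. I am confident that the counting is vulnerable, although only the data can show whether the order changes. The applicants should first remove reads matching ribosomal and organelle sequences, and then count each remaining read once, treating paralogs that the reads cannot distinguish as one entry. Neither step requires new plants or sequencing, and they can then advance the event with the smallest corrected total.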